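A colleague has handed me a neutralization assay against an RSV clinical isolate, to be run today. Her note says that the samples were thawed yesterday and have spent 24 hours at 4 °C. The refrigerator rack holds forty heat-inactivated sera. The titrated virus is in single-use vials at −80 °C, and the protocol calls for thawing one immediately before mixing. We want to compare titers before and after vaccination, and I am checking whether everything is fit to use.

A day at 4 °C would worry me if the virus had spent it there. Many RSV clinical isolates keep less well in the refrigerator than at 20 °C. Sensitive ones lose infectivity and much of their prefusion F signal even though total F is unchanged, and warming them does not bring infectivity back. If I had to hold an untested isolate, I would keep the wait short and the temperature near 20 °C.

Here, though, only the sera were refrigerated. Antibodies routinely tolerate a day in the fridge, and the virus has stayed frozen. It will go straight from thawing into the assay, so there is no prolonged cold hold of thawed virions anywhere in this schedule.

I therefore have no reason to replace the samples or delay for a temperature pilot. I will prepare the serum dilutions first, thaw a vial when they are ready and follow the protocol as written. The usual virus-only wells, reference serum and back-titration will tell me whether the run is acceptable.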